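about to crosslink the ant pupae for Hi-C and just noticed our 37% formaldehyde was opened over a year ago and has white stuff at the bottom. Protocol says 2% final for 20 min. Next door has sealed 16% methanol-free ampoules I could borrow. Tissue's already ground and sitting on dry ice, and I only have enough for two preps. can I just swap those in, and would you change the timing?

Yes, use the ampoules, and keep 2% final for 20 minutes at the protocol's temperature. The white deposit is paraformaldehyde, so your old bottle's strength is unreliable. Methanol-free formaldehyde is routine for Hi-C and needs no timing change.

The 16% stock should make up one eighth of the final volume, so use 125 µl plus 875 µl buffer per ml, or 1.25 ml plus 8.75 ml for 10 ml. If your protocol gives a volume of 37% stock, multiply it by 2.31 and reduce the buffer to match. The glycine quench stays the same if the final volume does.

Open the ampoule just before use, and have the fixative and glycine ready before taking the tissue off dry ice. Add the fixative straight to the frozen powder and suspend it immediately, so it doesn't thaw unfixed or form clumps. Start timing once it's dispersed and any ice has melted, mix gently throughout, and quench promptly. Work in the hood, and check that no dry ice is trapped in the tube before capping it.

With only two preps, fix one now and keep the other powder at −80°C. Check digestion and ligation on the first before committing the second, using a fresh ampoule if that's another day.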